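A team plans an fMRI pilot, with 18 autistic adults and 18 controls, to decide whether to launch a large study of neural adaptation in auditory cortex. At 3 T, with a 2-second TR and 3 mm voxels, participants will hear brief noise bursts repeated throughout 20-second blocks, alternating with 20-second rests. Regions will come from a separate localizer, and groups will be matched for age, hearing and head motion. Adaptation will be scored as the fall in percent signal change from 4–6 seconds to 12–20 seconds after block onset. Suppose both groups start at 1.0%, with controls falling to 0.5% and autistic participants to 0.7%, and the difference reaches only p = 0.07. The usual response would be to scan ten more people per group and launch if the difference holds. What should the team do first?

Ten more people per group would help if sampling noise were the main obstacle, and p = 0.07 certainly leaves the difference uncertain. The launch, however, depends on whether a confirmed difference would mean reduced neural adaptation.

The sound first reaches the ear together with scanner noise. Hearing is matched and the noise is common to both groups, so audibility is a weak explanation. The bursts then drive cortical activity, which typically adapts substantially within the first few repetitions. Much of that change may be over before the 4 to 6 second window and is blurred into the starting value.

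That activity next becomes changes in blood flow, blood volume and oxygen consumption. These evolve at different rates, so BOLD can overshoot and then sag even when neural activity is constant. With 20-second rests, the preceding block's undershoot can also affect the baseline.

An undershoot need not wait for the block to end, however. Every burst produces a rise followed by a dip, so by 12 to 20 seconds the new responses sit on the accumulated dips of earlier ones. At 4 to 6 seconds few of those dips have arrived. The score therefore includes undershoot as well as any adaptation, and dividing by the early response would not remove it.

Weaker dips in the autistic group could leave a plateau of 0.7% against 0.5% without any difference in adaptation, and more participants would confirm that gap just as readily. Whether this happened is unknown, but the dips are exposed once the sounds stop, so the existing scans can test it.

The team should first compare the groups at about 26 to 30 seconds after block onset, checking that the signal has recovered before the next baseline is taken. They should then repeat the comparison of falls in subgroups matched on undershoot depth, judging it by confidence intervals because the subgroups will be small. A gap that survives would make adaptation more credible and further scanning worthwhile. A gap that disappears would leave the adaptation claim unsupported, without settling whether the undershoot difference is neural or vascular. Recruitment should wait for that analysis.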